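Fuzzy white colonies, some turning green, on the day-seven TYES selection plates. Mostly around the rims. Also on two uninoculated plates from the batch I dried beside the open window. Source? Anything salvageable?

That's mould, probably Penicillium or Aspergillus, and almost certainly from drying by the window, since the uninoculated plates have it too. Antibacterial selection won't stop it.

- Rescue only bacterial colonies well clear of the fuzz. Pick them today, away from your clean work area, restreak twice on fresh selective TYES, and verify before freezing.
- Seal and autoclave overgrown plates unopened, and discard the unused batch. If nothing is pickable, replate saved cells or repeat the experiment.
- Wipe down the incubator, and dry new plates for 20 to 30 minutes in a flow hood, or overnight with lids on, away from draughts.

Incubate a couple of blanks next time. If mould returns, check the incubator and supplements. Cycloheximide at 50 to 100 µg/mL helps on long incubations, but it is toxic, so handle it carefully.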